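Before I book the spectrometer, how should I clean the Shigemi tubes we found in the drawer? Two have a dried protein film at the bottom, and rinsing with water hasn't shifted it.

Soak them in warm detergent, which usually lifts dried protein without scrubbing. First check for chips and cracks, and keep each plunger with its own tube.

1. Fill with 1 to 2% Hellmanex or fresh 1% Tergazyme, using a long pipette without touching the bottom. Tergazyme contains a protease, so it is particularly good here. Soak the plungers too.
2. Leave for an hour or two at about 35 to 40 °C, then flush gently. Tergazyme can stay overnight, but avoid long soaks in strong alkali, which etches glass.
3. If the film remains, rinse and try 6 M guanidinium chloride overnight. The last resort is a few hours in roughly 3 M nitric acid in a fume hood. Rinse thoroughly before and after, and keep the acid away from organic solvents and their waste.
4. Rinse about ten times with ultrapure water, then once with D2O if your sample will be in it.
5. Drain and dry with filtered nitrogen or at room temperature, since a hot oven can warp the tubes.

Avoid brushes, wires and sonication, which can damage the glass, and chromic acid, which leaves paramagnetic residues.

As they came from a drawer, check which solvent they are matched to. You want the D2O version for aqueous samples. A quick proton spectrum of buffer at the start of your session will reveal leftover detergent or shimming trouble before you commit any protein.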